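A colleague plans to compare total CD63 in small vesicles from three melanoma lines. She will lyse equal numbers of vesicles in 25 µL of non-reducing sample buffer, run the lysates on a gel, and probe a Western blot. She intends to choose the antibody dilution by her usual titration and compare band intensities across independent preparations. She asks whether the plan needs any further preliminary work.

The vesicles are lysed before they encounter any antibody, and that settles the main concern. The 25 µL here is only the volume of a gel sample.

Volume does matter when intact vesicles are stained in suspension for cytometry. Some melanoma vesicles then show a roughly fourfold lower CD63-positive percentage in 25 µL than in 100 µL with a given antibody, even though the titration looks saturated. Such an assay calls for a side-by-side test of volumes. In her experiment, the antibody binds protein immobilised on a membrane, with all lanes sharing one bath, so that incubation never takes place.

The normal blotting precautions are sufficient. She should titrate for clear signal over low background, use a lysate dilution series to find the linear range, and check that transfer is even. She should then quantify the whole broad CD63 band at an unsaturated exposure, with all three lines on the same blot.

I would approve the plan with her usual titration and no added volume comparison.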